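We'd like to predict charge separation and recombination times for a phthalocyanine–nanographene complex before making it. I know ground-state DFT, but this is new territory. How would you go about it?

I'd use TDDFT to supply driving forces, couplings and reorganization energies for the Marcus–Levich–Jortner rate expression. Run a similar complex with published kinetics first, since even a good calculation can miss by tenfold.

Search the stacking geometries with CREST, then optimize the best five or so with ωB97X-D/def2-SVP in your intended solvent. Calculate about 20 excited states, identifying local and charge transfer states from natural transition orbitals. Use state-specific solvation, because the default treatment understabilizes ion pairs. Check first that the relaxed ion pair lies below the phthalocyanine singlet, around 1.8 eV, or you may simply get energy transfer and fluorescence.

Next, obtain fragment charge difference couplings between the ion pair and both the excited and ground states. If local and charge transfer states lie within a few tenths of an eV, use the multistate version, including the ground state. Despite the large gap, mixing with local states can inflate two-state recombination couplings, making lifetimes orders of magnitude too short. This may not hold for your complex, so compare both versions, adding states until the couplings settle.

Get inner reorganization energies by evaluating each fragment at its initial and final geometries, and the solvent part from the ion pair's nonequilibrium minus equilibrium energy. Calculate rates for each geometry with an effective vibration near 1500 cm⁻¹, and invert them for the times.

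Shift the ion pair energy by 0.2 eV each way for a realistic range, and check the phthalocyanine triplet, around 1.1 to 1.2 eV, which can offer another recombination route. If separation comes out well below a picosecond, report it as ultrafast, since a firmer number needs nonadiabatic dynamics.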